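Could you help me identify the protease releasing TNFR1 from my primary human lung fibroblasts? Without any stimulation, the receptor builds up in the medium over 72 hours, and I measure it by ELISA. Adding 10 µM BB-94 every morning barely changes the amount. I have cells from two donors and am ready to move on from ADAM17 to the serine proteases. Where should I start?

Most people would try another inhibitor class next, but ADAM17 is still a candidate. BB-94 can leave days of unstimulated shedding largely intact even when that shedding depends on ADAM17, despite daily dosing. The evidence for this is narrow, so let stable knockdown decide it in your fibroblasts.

Transduce both donors' cells with two independent lentiviral ADAM17 shRNAs, alongside untransduced, empty-vector and non-targeting controls. After selection and recovery, condition fresh medium for 72 hours in at least three biological replicates. Blot for ADAM17 at both ends of the collection. Divide soluble TNFR1 by cell number and calculate the reduction as 1 − (knockdown ÷ non-targeting control).

In parallel, express TIMP-1, TIMP-2 and TIMP-3 separately against an empty adenovirus. Suppression by TIMP-3 alone supports ADAM17. Measure caspase-3 activity too, since TIMP-3 can kill cells.

If both shRNAs lower release, keep ADAM17. Move on only if strong, verified depletion leaves release unchanged, with a confidence interval excluding a meaningful fall. Weak depletion or disagreement between shRNAs leaves the question open.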